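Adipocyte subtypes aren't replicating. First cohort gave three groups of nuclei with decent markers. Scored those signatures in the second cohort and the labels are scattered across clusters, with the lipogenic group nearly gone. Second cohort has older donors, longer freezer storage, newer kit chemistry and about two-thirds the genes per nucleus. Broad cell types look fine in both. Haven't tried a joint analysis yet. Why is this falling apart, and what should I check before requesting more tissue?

My best bet is that lower sensitivity and changed chemistry are destabilizing signatures for states that were fairly continuous to begin with. Broad types survive because their differences are much larger. Age could really reduce lipogenic adipocytes, but it is confounded with storage and kit.

Check these in order:

1. Confirm that your scoring recovers cohort one's own groups. Taking the highest Scanpy or Seurat score can hide a state, because binned controls match highly expressed markers poorly and give each list its own offset. If you labeled that way, rescore adipocytes from all samples together with Adjusted Neighborhood Scoring (ANS), which matches controls more closely, and see whether the lipogenic group returns.

2. Downsample cohort one to match cohort two's genes per nucleus, then rescore and recluster. If the groups dissolve, sensitivity is a sufficient explanation. More sequencing helps only if the libraries are unsaturated.

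3. Count the original groups by donor. Drop or merge any that depend on one donor, doublets or low quality.

4. Compare ambient RNA and intronic fractions, and confirm both cohorts were counted with introns included. Reprocess identically, with CellBender if needed.

5. Analyze adipocytes jointly, with and without gentle Harmony correction. Look for the same genes varying together within each cohort, since integration can force agreement.

6. Pseudobulk adipocytes by donor and examine FASN, ACLY, ACACA and ELOVL6 against similarly expressed genes. A selective drop suggests biology, so check age, BMI, depot and fasting status.

If the programs replicate but clusters don't, report continuous scores. Request tissue only if the lipogenic loss survives these checks, and then run a few younger and older donors together, with one kit and matched storage times.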